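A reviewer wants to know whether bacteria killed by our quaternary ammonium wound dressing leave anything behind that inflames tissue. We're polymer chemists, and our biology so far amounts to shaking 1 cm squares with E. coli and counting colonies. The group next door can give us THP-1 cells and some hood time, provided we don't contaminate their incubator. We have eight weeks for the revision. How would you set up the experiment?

I'd measure TNF release from THP-1 cells exposed to the killed bacteria. Shake washed E. coli with your dressing in endotoxin-free saline, and confirm killing by plating with neutralizer before using their incubator.

Differentiate the cells with 25 ng/mL PMA for 48 hours, rest overnight, then add three tenfold sample dilutions with gentamicin. Test unfiltered liquid and a vigorous dressing rinse, since filtering removes inflammatory debris. Collect at 6 to 24 hours for ELISA.

Include equal numbers of heat-killed bacteria, dressing without bacteria, medium, and 10 ng/mL LPS with and without dressing extract. Measure viability too, because leached quaternary ammonium can kill cells and mimic low inflammation.

Allow two weeks for training and piloting, four for three independent runs, and two for writing. Describe the outcome as macrophage activation in vitro.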